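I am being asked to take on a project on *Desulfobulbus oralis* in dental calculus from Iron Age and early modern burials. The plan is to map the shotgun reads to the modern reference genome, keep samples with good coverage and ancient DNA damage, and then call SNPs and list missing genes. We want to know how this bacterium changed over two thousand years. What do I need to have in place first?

Above all, I need to know which species each sample contains. Reads from other Tannerella species map to *Tannerella forsythia*, so coverage and damage cannot settle identity there. How widely that applies to other oral genera is an open question, and I will have to test mine.

1. I will assemble the reads de novo, cluster the resulting genomes with references from across the genus at 95% average nucleotide identity, and build a phylogeny. Several oral genera need 93–95% to avoid splitting a species. Clusters should match clades without tracking completeness or contamination, and I will distrust any made of one poor genome.

2. Recovering one species does not exclude another, so I will map every sample, however shallow, first to *D. oralis* alone and then with its relatives in the same index. I will compare read destinations and mismatch rates, excluding damage.

3. If a substantial share moves and mismatches fall, I will map against all species clusters together, choosing references from a collection that includes oral metagenome-assembled genomes. I will flag mixtures and build one SNP alignment per species. Nobody yet knows how fully this corrects misassignment.

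4. I will check apparently missing genes by mapping short reads to them, remembering that hits could come from a co-occurring species. Assembly can miss repetitive genes, and loss of AT-rich ancient DNA affects both assembly and mapping, so I will check GC content too.

Why would reads land on the wrong species at all? An aligner can only choose among the genomes I give it, and relatives share enough sequence to align. Their DNA is just as old, so it is damaged too. Differences between species would then probably pass for change over time.

I will keep the single reference where nearly all reads stay with few mismatches. If many move or my genomes cluster elsewhere, I will separate the species before discussing evolution.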